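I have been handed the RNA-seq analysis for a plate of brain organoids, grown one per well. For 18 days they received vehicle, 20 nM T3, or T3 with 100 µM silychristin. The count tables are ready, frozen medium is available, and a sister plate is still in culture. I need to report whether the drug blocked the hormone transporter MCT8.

These counts arise well downstream of hormone entry. Chronic silychristin plus T3 can lift T3-responsive transcripts above T3 alone, as deiodinase inhibition does, so I cannot demand downregulation.

I will run a T3 ELISA on medium taken 48 hours after a complete change and calculate depletion as 1 − (T3 with organoid / T3 without). Less depletion than with T3 alone, in equally sized, healthy tissue, supports inhibition. For mechanism, I need LC-MS/MS on pooled cultures: an unchanged 3,3′-T2 / (3,3′-T2 + 3′-T1) suggests transport, while a much higher value suggests deiodinase inhibition.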